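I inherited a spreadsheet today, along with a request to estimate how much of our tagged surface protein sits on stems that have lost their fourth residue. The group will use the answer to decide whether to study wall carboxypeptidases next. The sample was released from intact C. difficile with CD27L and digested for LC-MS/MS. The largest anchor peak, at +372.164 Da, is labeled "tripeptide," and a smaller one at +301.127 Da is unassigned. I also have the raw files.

I must locate the alanine in the large peak before summing anything. The label assumes that CD27L acts as an amidase and leaves L-Ala in place. Yet stems released this way can start at D-Glu. One Ala, one Glu and one meso-diaminopimelate would then mean that the fourth residue is still present, reversing our conclusion without changing the mass.

I'll look for loss of 129.043 Da and y ions shifted by 243.122 Da, which put Glu first, plus loss of 89.048 Da, which puts Ala last. Losses of 71.037 and 200.080 Da would support the existing label. I need several agreeing ions that the protein's own residues cannot produce.

The smaller peak fits an alanine-free stem, which already hints at trimming. If the fragments agree, I'll count +301.127 Da as lacking position 4 and +372.164 Da as retaining it. I'll also extract +358.149 Da, +673.292 Da and untrimmed forms before estimating proportions.

The precedent is slim, so our spectra must decide. Even then, I won't know whether CD27L or a cellular hydrolase removed L-Ala.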